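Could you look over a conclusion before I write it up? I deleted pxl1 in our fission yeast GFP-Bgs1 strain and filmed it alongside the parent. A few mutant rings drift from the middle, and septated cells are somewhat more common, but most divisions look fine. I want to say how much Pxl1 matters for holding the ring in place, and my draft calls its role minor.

Calling the role minor would probably understate it. GFP-Bgs1 partially suppresses ring sliding and septation defects in pxl1Δ. Sharing the tag cancels nothing, because the parent's septa are already centered and only the mutant has room to improve.

Stain wild type and pxl1Δ, each with and without the tag, with Calcofluor White. Count septated cells and septa more than 10% of cell length from the center. Take your effect size from the untagged pair. Until then, write that Pxl1 contributes in the GFP-Bgs1 background and that the effect is probably underestimated.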